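Can a structure be present when its textbook signal is missing? Peptide β-sheets usually scatter X-rays to give a peak at 4.8 Å, yet some sheet fibrils show one near 6 Å instead, possibly through different packing. Infrared spectroscopy still finds the sheets. A signal learned from familiar examples need not belong to every example.

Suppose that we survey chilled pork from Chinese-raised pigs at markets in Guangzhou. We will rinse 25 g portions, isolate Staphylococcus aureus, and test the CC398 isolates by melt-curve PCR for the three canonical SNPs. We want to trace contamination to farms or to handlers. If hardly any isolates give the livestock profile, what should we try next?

This survey equates a broad class with a single signal. Whenever some members lack that signal, repeating the measurement just repeats their omission.

| Peptides | Pork isolates |
|---|---|
| All β-sheets | All livestock-adapted CC398 |
| The 4.8 Å peak | Livestock SNP alleles |
| Fibrils without the peak | Animal lineages without those alleles |
| Infrared spectroscopy | Genome comparison |

The farm contribution could therefore be understated, and handlers wrongly blamed. For meat this remains a suspicion, because handlers really can contaminate it.

What is known is that China has an animal-adapted CC398 clade, containing pig MRSA, that lies outside the classic livestock clade and gives "human" SNPs. Sequence the isolates next, and build a recombination-masked core-genome tree. Unlike an infrared spectrum, a tree depends on its references, so add Chinese animal genomes, including methicillin-susceptible ones, to human and international ones. Regional livestock isolates should join the Chinese animal clade, lack a complete immune evasion cluster, and often carry tet(L) rather than tet(M). Human-associated isolates should join human references and generally retain scn, chp and sak.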